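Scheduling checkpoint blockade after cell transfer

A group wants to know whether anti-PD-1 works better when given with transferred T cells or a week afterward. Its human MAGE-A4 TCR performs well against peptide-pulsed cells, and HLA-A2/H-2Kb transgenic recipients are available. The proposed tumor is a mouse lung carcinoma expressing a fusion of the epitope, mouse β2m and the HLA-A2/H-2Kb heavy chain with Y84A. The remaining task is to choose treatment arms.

The pairing of mouse β2m with a Y84A chimeric heavy chain threatens the whole experiment. Such a trimer can be invisible to a competent TCR, leaving no transferred response for either schedule to improve. Substituting a disulfide trap can fail equally.

Rebuild first with human β2m, tyrosine at position 84 and H74L. Support for this combination is slim, and the contribution of each change is unresolved. Therefore confirm surface expression and specific killing, using an irrelevant-epitope trimer for comparison, before assigning mice to early antibody, late antibody and single-treatment controls.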